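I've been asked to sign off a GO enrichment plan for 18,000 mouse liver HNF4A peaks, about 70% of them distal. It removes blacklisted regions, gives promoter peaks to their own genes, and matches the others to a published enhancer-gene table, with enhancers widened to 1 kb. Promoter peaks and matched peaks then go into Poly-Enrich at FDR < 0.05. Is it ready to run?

I pause at "matched". A distal peak counts only if somebody has already recorded a target for it. Whenever an unfinished reference decides what enters an analysis, real observations leave along with the noise, and a test that adds up many modest contributions loses power.

Here the table could remove much of our distal binding, and we might decide that HNF4A has no part in processes whose enhancers are simply uncharted. With human peaks, link maps reliably beat nearest-gene assignment only when proximity fills their gaps. I suspect the same in mouse, but need to check.

So I'll amend the plan first. Peaks within 5 kb of a start site go to that gene, linked distal peaks go to their targets, and every remaining peak goes to the nearest start site. I'll also restore the original enhancer boundaries, since widening hurts human maps far more often than it helps. To see whether both choices carry over, I'll run several mouse factors with and without each, comparing F1 for recovery of their own GO annotations against a nearest-gene baseline.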